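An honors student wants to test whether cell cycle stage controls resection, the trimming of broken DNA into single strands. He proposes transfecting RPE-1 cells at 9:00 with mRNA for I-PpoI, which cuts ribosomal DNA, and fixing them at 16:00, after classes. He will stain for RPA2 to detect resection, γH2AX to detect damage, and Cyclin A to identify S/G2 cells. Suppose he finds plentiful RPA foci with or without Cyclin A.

**1. Would this show that stage makes no difference?**

No, because his sample would be 7 hours old. RPE-1 cells receiving I-PpoI mRNA resect mostly in S/G2 over the first 2 hours, and G1 cells start by approximately 4 hours. He would have missed the early restriction.

**2. How should he change the experiment?**

He should also fix a coverslip from the same transfection at 11:00. At both times, he should score γH2AX and RPA in and around nucleoli, then compare RPA foci per damaged cell between the Cyclin A groups. Inactive nuclease supplies each group's background. If either group is undamaged or neither has RPA, he should improve delivery or fix slightly later. Equal positivity at 11:00 calls for trying 10:00.

**3. What should he report if the gap is wide at 11:00 and small at 16:00?**

The afternoon G1 foci need their own test, such as depleting the resection factor CtIP, because it isn't settled that they depend on it. He should present them separately and rest his conclusion about stage on the 2-hour sample.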